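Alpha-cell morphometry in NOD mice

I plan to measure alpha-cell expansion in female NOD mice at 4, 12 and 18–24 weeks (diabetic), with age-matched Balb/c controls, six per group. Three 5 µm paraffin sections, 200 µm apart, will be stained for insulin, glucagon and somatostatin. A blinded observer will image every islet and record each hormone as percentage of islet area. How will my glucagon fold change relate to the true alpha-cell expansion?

Following the tissue through the protocol, fixation, dehydration and paraffin all shrink it, but similar shrinkage of alpha-cells and islets largely cancels in a ratio. Antigen retrieval and detection can expose background, particularly if an anti-mouse secondary binds endogenous immunoglobulin in inflamed NOD islets. That would need to rival the strong glucagon signal to matter, which is unlikely with suitable antibodies and a secondary-only control.

The insulin stain has a more consequential second job, because it helps define the islet outline and therefore your denominator. Beta-cells make up roughly three quarters of a normal mouse islet, and most are gone in diabetic NOD mice. Take an islet with 75 units of beta-cell area, 18 of alpha and 7 of delta. Remove 70 beta units, and glucagon rises from 18% to 60%, a 3.3-fold increase without a single new alpha-cell. That is as large as any plausible real expansion. Including the lymphocytic infiltrate in the outline pushes the percentage back down, but by an amount that tracks insulitis, so it is no correction.

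Your fold change will therefore most likely overstate alpha-cell expansion substantially in the diabetic group, and could show a rise even if alpha-cell mass is unchanged or reduced. It should be little distorted at 4 weeks, while at 12 weeks it will depend on infiltration and how you draw the boundary. Weigh each pancreas, sample sections systematically through it, and multiply glucagon-positive area per total tissue area by pancreas weight. Use that mass for expansion, and report percentage of islet area as composition.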